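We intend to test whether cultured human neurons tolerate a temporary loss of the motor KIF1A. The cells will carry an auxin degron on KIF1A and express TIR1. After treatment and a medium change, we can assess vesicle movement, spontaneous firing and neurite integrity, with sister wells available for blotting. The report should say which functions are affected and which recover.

All three readouts will be measured at the medium change and 24 and 48 hours later, including any that initially look normal. KIF1A will be blotted at each time. In adult C. elegans, kinesin-1 returns slowly after auxin, and one behaviour can fail during washout while another recovers. Whether anything similar happens with KIF1A in culture is unknown, so we will check before declaring any function spared.

We will pilot a short exposure that produces a measurable defect. Comparisons will use untreated tagged neurons and pulsed TIR1-only neurons of the same culture age. Decline in these controls will be investigated first.

If moving vesicle counts are already near zero at removal, that time is a fair baseline for them. It will not be assumed to mark the worst point for firing or neurites.

Defects that return to control levels will be reported as reversible, even if KIF1A recovery is incomplete. Those persisting after KIF1A returns will be reported as possible lasting damage. If they persist while KIF1A is low, we will report continued partial depletion and test a shorter exposure.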